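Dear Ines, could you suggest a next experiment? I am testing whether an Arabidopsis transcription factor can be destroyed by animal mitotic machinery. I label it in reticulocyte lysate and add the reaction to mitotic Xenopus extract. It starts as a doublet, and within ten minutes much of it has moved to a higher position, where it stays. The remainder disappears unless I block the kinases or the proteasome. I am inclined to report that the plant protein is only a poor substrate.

Your protein is already a doublet before the extract has acted. The lysate may have phosphorylated it, giving it a shortcut to a hyperphosphorylated form that escapes destruction.

Incubate part of the translation with alkaline phosphatase beads (30 minutes, 37°C), checking that the doublet collapses. Remove the beads on a desalting spin column, and desalt an untreated part too. Follow both in one extract, counting every band. A later shift and a smaller residue after treatment would mean that you underestimated degradation. Only one protein provides the precedent, so keep your interpretation if the two match.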